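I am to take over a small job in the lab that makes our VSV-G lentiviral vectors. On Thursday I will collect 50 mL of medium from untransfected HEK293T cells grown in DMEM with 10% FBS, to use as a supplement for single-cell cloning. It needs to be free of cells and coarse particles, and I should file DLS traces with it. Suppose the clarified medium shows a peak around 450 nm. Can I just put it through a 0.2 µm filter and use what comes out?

Filter the medium at 0.2 µm, as usual. That is the step that keeps stray HEK293T cells and coarse material out of the cloning wells.

A peak at that size would stop me if this were a vector harvest. Serum-grown VSV-G lentiviral vector forms clusters near 400-500 nm when serum protein is scarce relative to virus, and filtering PBS-diluted harvest costs about half the p24. With such a sample I would size it unfiltered and identify the clusters by diluting tenfold in PBS with 10% FBS. But these cells are untransfected, so they make no vector. Whatever the large particles are, they cannot be clustered vector, and I have no p24 to recover. A serum dispersal test would not change what I do.

My procedure will be as follows.

1. I'll collect the medium aseptically from healthy cultures and cap the tube, so that it does not lose carbon dioxide and drift alkaline.
2. I'll spin it at about 300 × g for five minutes and take the supernatant without disturbing the pellet, which keeps cells from clogging the membrane.
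3. I'll set aside a small portion for the first DLS trace.
4. In the cabinet, I'll pass the rest through a sterile, low-protein-binding 0.2 µm filter into a sterile tube, changing filters if the flow slows badly.
5. I'll promptly read both portions in clean cuvettes at the same temperature, attenuation and measurement position. Filtered fresh medium will be my reference, since its serum scatters light too.
6. I'll label the tube with the cell line and date, and file the traces.

If coarse material still shows in the filtrate, I'll clean the cuvette and refilter through a new unit. Once the large peak is gone, I'll mix the filtrate with fresh medium and use it for cloning.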